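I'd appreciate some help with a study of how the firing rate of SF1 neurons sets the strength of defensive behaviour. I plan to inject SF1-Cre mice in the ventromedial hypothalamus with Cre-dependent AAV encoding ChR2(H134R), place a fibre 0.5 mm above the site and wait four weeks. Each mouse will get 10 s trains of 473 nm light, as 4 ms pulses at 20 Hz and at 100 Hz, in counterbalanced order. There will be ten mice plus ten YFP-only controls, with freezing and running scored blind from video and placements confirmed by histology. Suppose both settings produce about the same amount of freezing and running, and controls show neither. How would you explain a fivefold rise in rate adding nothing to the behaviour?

I first want to know whether the neurons would actually see a fivefold rise. Treating pulse rate as firing rate works at modest frequencies, and driving near 100 Hz generally takes fast opsins in fast-spiking cells such as parvalbumin interneurons. It requires both the channel and the cell to reset between pulses.

I doubt either does here. ChR2(H134R) closes with a time constant of roughly 18 ms. At 20 Hz, the 46 ms dark gap lets most of the current decay. At 100 Hz, the gap is only 6 ms, leaving roughly 70% of it, so the pulses merge into a desensitising plateau. SF1 neurons are glutamatergic cells that are not specialised for fast spiking. Over 10 seconds, I would expect an initial burst followed by missed spikes, adaptation and possibly depolarisation block. Their average output could easily resemble that at 20 Hz.

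Could the behaviour or downstream synapses simply saturate? That is possible, but I could only infer it after showing that firing really increased. The unresponsive YFP mice argue against light or heat causing the behaviour, but say nothing about spike fidelity.

My likeliest explanation is that light pulses rose fivefold while firing did not, so the result would not show that firing rate is irrelevant. I would record SF1 neurons through full 10 s trains, ideally with an optrode, then compare rates they demonstrably follow, perhaps 2, 5, 10 and 20 Hz. For higher rates I would use Chronos or ChETA, verify following again and plot behaviour against measured firing.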